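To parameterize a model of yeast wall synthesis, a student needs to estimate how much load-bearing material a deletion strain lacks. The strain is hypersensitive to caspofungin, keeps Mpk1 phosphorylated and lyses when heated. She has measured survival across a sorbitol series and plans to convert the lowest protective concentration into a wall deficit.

Turgor is approximately RT(Cin − Cout), where C is osmolarity. If the wall tolerates pressure Pmax, rescue requires added osmolarity s = Cin − Cmedium − Pmax/(RT). Extra internal glycerol thus raises s just as weakening does. It also provokes Mpk1-driven fortification, which caspofungin blocks, so her deficit could have the wrong sign.

Before fitting, she should compare Zymolyase lysis kinetics and intracellular glycerol per A600 with wild type, then retest the phenotypes after deleting both GPD1 and GPD2. Quick digestion, unchanged glycerol and persistent phenotypes together support modeling a deficit. Resistance, accumulation and suppression call for changing Cin instead. Digestibility itself does not measure Pmax.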